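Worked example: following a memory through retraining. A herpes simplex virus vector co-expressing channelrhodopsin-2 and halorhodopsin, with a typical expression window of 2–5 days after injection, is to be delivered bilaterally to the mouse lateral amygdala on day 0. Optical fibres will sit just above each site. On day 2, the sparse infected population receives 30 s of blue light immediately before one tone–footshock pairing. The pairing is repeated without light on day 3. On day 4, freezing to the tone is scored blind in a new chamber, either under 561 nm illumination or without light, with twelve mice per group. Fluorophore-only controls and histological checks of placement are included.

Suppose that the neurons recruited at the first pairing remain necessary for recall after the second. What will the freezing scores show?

The tightest constraint is the life of the vector. Excitation on day 2 falls at the start of the stated window, and testing on day 4 leaves roughly a day in hand. Fading expression would matter only if halorhodopsin fell too low to suppress tone-evoked firing. HSV expression is typically strongest around days 3 to 4, and pumps already in the membrane outlast transcription, so that loss is unlikely. A test on day 7 or later would be different.

A second risk is that retraining drives freezing towards a ceiling that hides partial silencing. However, two pairings are modest training, giving roughly 50–80% freezing. The excitability advantage from the blue light should last hours rather than a full day, so other neurons could join on day 3, but by the stated assumption they cannot support normal recall alone. Halorhodopsin acts within milliseconds, against a tone lasting tens of seconds, and 561 nm light barely activates channelrhodopsin-2, so the two opsins will not cancel.

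The opsin mice tested under 561 nm light should therefore freeze clearly less than those tested without it, while fluorophore-only mice should freeze strongly in both conditions. As a rough illustration, scores might be 25–40% with silencing against 60–70% in the other groups. Some freezing should remain because illumination and inhibition are incomplete, but the continued need for the original neurons should be visible on day 4.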